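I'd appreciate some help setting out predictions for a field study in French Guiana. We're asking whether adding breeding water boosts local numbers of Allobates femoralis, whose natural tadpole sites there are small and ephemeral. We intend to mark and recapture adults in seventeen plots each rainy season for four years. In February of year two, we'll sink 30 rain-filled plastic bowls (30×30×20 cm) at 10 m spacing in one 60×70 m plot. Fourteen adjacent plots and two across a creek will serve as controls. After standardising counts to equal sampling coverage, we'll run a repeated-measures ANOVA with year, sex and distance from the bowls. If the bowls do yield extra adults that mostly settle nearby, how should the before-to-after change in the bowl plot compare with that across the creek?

You should expect a larger before-to-after gain in the bowl plot than across the creek. Tadpoles need time to metamorphose and mature, so the gap should open mainly in years three and four, with year two serving largely as a second baseline.

The main thing that could blur this is dispersal, since recruits leaving the bowl plot would lower its count and raise those of the controls. However, you are supposing that most settle nearby, and adults are territorial and largely stay put within a season. Spillover should therefore reach the neighbouring plots and fade with distance, with little crossing the creek. A particularly wet or dry year would affect both banks, so it could shift all the counts without removing the bowl plot's advantage.

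The prediction holds. The bowl plot should gain most, its nearest neighbours less, and the plots across the creek should show only background fluctuation. In your ANOVA, that pattern would appear as an interaction between year and distance from the bowls.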